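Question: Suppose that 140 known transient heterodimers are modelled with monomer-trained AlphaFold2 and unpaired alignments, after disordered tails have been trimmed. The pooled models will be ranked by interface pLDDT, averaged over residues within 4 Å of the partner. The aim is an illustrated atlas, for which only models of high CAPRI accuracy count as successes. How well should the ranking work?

Model answer: Floppy termini might be expected to distort the scores, but they will have been removed.

The predictor is grading itself, which can fail when partly right answers must be told from wrong ones. If medium-accuracy dimers are wanted, interface energy after constrained relaxation can beat confidence, although labs' findings conflict and that use calls for a check on solved complexes.

The atlas has no need of that distinction, since medium-accuracy and incorrect models are both unwanted. Recognising high-accuracy models is the task at which interface pLDDT comes very close to energy, so the best models should be strongly concentrated near the top. Rank as planned, assign zero to models without contacts, and select from the highest scores downwards.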